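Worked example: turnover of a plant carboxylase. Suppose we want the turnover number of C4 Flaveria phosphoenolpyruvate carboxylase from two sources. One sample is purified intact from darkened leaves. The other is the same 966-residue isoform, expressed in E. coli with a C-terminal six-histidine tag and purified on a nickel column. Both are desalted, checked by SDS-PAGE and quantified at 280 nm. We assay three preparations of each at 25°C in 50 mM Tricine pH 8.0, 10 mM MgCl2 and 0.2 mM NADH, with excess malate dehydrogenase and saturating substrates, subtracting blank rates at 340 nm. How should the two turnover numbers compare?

Turnover number is the saturated rate divided by the concentration of active sites. Each oxaloacetate formed consumes one NADH, so we convert the absorbance slope using 6.22 per mM per cm and divide by the concentration of the roughly 110 kDa subunits. Identical isoforms should agree, provided the tag is harmless.

A small tag often is, and this enzyme generally tolerates one at its N-terminus. Its C-terminus is different. Plant PEP carboxylases end in a highly conserved QNTG sequence that packs into the protein and supports catalysis, with the final glycine's free carboxylate taking part in the interactions. Adding six histidines turns that carboxylate into a peptide bond and puts extra bulk in a constrained site. Saturating substrates will not repair this, and SDS-PAGE and absorbance at 280 nm will count impaired protein as good enzyme.

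A fair comparison needs an N-terminal, preferably cleavable, tag. As designed, expect the leaf enzyme to turn over at roughly tens per second per site, and the C-terminally tagged enzyme to be far slower, possibly barely above the blank.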